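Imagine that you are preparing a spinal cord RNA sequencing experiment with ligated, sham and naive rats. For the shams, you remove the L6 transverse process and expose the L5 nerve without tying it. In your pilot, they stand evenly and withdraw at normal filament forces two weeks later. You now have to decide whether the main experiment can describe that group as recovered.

Writing "recovered" could mislabel hyperalgesic animals, because threshold tells you nothing about how hard they react above it. So keep going through the strong filaments, grading reactions from zero for nothing, through two for withdrawal, to four for licking or biting. Take the area between the mean curve and score 1.2, wherever the curve is higher, beyond the preoperative threshold. Subtract the preoperative area. You can claim recovery only when the confidence interval rules out meaningfully more growth in operated paws than in naive paws. Labs disagree about this effect, so test it yourselves.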